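In western blots of mouse fibroblast lysates, the rat monoclonal GL2A7 loses its LAMP-2 signal after PNGase F digestion. The usual plan is to watch the broad band at about 100-110 kDa collapse to a core near 40-50 kDa, but the digested lane comes up blank instead. That lane cannot tell you the protein's size or abundance, or whether digestion is complete.

Results differ between labs, so check this under your own conditions. If you must choose today, your best bet is an antibody validated on deglycosylated mouse LAMP-2.

One possible cause is that GL2A7 stops binding, either because its epitope depends on a glycan or because PNGase F converts glycosylated asparagine to aspartate. Alternatively, deglycosylated LAMP-2 may degrade, aggregate or be lost during blotting, in which case changing antibodies may not help.

Anyone planning to use GL2A7 after PNGase F should first blot digested and mock-treated aliquots of one lysate with both GL2A7 and a LAMP-1 antibody that tolerates digestion, such as C54H11. Keep GL2A7 if it shows a core-sized band, try another LAMP-2 antibody if only its digested lane is blank while LAMP-1 shifts, and troubleshoot if the mock is blank or LAMP-1 gives no shifted band.

The first replacement to try is an antibody against the unglycosylated cytoplasmic tail, matched to your LAMP-2 isoform. Estimate the core mass at 0.11 kDa per residue of the mature polypeptide, allowing extra for remaining O-glycans.

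For comparing glycan maturation with GL2A7, Endo H is workable, though not shown to be better. It removes high-mannose and hybrid glycans, so a larger shift suggests less Golgi processing. It leaves complex glycans attached and cannot reveal the mature protein's core mass.

The signal loss applies to endogenous LAMP-2 in immortalized mouse embryonic fibroblasts probed with GL2A7 from StressMarq. Be prepared for it with other cells, tissues, suppliers or protocols, but do not assume that other LAMP-2 clones share it. GL2A7 remains useful on undigested lysates, including those with incompletely processed glycans, and PNGase F still gives the usual shift for LAMP-1, LIMP-2 and CD63.

By default, use GL2A7 for undigested samples and check it before relying on it after PNGase F, with an antibody validated on deglycosylated LAMP-2 as the replacement to try. Always run a mock reaction with identical denaturation and incubation but no enzyme, and probe the digest for a control glycoprotein.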